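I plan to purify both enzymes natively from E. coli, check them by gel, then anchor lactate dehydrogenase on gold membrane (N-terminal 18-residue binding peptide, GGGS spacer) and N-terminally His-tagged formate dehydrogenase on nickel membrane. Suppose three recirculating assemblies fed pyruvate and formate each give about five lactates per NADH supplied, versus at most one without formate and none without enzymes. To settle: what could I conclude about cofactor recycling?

Let's follow one NADH molecule around the loop. At lactate dehydrogenase it gives its hydride to pyruvate and leaves as NAD+. It can make no more lactate until something reduces it again, which formate dehydrogenase can do when the flow carries it to the nickel membrane. Without formate we therefore expect at most one lactate per NADH, and without enzymes none, just as supposed. Any cofactor that decays or sticks along the way only makes the survivors' turnover higher than we calculate.

The enzymes have been tagged, purified and held against metal surfaces, so we might worry that some are misfolded or have obstructed active sites. A gel would not reveal that. However, lost activity lowers the yield and cannot create four extra lactates. The tags may cost us speed, but enough activity evidently survives for the conclusion to hold.

We should also ask what accompanies the enzymes out of E. coli. Native purification can carry over bound cofactor or traces of host enzymes. To explain the result without recycling, we would need about four times as much hidden cofactor as we supplied. The control without formate excludes that much NADH, and bound NAD+ at no more than about one per active site is far too little with catalytic amounts of enzyme. A contaminating route from formate to lactate that bypasses the cofactor is also implausible after purification and anchoring.

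We can conclude that the assemblies recycle the cofactor in a formate-dependent way, as expected from the two coupled enzymes. Each supplied NADH supports about five lactate-forming turnovers on average, meaning the initial use plus about four regenerations. That is the turnover achieved under these conditions, and it need not be the most the system can deliver.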